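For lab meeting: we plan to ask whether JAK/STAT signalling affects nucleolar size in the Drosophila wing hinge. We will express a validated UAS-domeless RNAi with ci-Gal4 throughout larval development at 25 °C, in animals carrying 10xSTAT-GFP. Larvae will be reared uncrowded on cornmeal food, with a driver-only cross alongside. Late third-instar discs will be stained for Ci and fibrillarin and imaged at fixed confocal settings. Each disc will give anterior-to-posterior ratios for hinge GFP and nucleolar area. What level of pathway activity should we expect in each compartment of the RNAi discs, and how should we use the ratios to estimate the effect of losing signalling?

I expect ci-Gal4 to reduce Domeless throughout the anterior compartment, where hinge signalling is normally strong. Because the knockdown runs throughout larval life, GFP left over from before its onset should matter little. Validated RNAi is still not a null, so anterior activity should be low without necessarily being absent.

Using the posterior as an internal control requires it to be untouched by the manipulation. That is reasonable for a protein acting only within its own cell, and the RNAi itself should not spread. But Domeless also binds and internalises secreted Unpaired ligands. Removing it from over half the disc could leave more ligand for posterior cells, particularly near the boundary. Days of impaired anterior growth could also provoke compensation or stress-induced ligand production, and the driver is active outside the wing. I do not know how large these effects would be, but I cannot assume posterior activity is normal. If it rose and enlarged the nucleoli there, the ratio would overstate the anterior loss. Conversely, a growth reduction shared by both compartments would cancel out.

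The two sides of the hinge also need not start with equal GFP or nucleolar size. The driver-only ratios correct for that asymmetry, but cannot tell me which side changed. Fortunately, fixed confocal settings let me compare each compartment directly between genotypes using the images already planned. Since JAK/STAT supports hinge growth, I will match regions by folds and Ci staining, avoiding reliance on GFP to outline them.

I therefore expect reduced anterior activity and roughly normal or raised posterior activity, with a real risk that the raw ratio misstates the effect. I would first compare posterior GFP and nucleolar area with the driver-only values, treating each larva as a replicate. If both agree closely, the RNAi nucleolar ratio divided by the control ratio estimates the effect of partial signalling loss, with the corresponding GFP ratio indicating knockdown depth. If either shifts, I would base the estimate on RNAi anterior versus control anterior instead.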